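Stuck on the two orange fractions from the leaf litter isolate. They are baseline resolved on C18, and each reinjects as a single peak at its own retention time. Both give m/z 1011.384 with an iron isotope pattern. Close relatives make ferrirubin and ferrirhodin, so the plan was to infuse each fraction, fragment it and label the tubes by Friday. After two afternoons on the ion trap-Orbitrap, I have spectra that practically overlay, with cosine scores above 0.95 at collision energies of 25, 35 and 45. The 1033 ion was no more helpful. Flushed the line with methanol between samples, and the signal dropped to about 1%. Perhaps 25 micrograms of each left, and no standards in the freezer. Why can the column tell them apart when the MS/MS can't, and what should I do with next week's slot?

Remove the iron and use next week's slot to fragment the free ligands. You most likely do have ferrirubin (trans side chains) and ferrirhodin (cis). C18 responds to that difference in shape, but the iron complexes, including the sodium adduct at 1033, break into the same fragments. Without iron, they fragment by different pathways. Carryover of 1% can't explain the overlay, and the clean reinjections support two stable compounds.

Label the tubes "1011 early" and "1011 late" for Friday. Before any chemistry, freeze 2 micrograms of each in the dark as future retention standards.

Practice on commercial ferrichrome, since losses matter at this scale. Then treat about 5 micrograms of each in water with excess 8-hydroxyquinoline at 60 °C for 30 minutes, extract five times with chloroform and desalt the aqueous phase on C18. Fragment the protonated ligand at m/z 958.47 in the ion trap at 35%, then vary the energy to check that the pattern persists.

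Trans gives a rich spectrum with a strong 828.399, from losing an internal hydroxyornithine (130.074 Da) while keeping all three acyl groups, supported by 716.35 and weaker 759.39 and 629.31. Cis gives a sparse spectrum of successive acyl losses at 846.42, 734.37 and 622.32. It also gives a weak 828.410 (acyl plus water, 130.063 Da), so use resolution near 100,000 and measure the loss from the precursor. Report the geometry as assigned by MS/MS.

The rule rests on few compounds, so if the pattern is intermediate, request standards or a securely identified extract from a supplier or whoever characterized the related strains. Using your existing gradient, run 5 to 10 ng of each untreated fraction and standard alone, then roughly 1:1 mixtures, with blanks between. A match gives one symmetrical peak, and a mismatch gives two. One standard identifies one fraction, leaving the other as a reasonable inference.

Failing that, go to cryoprobe NMR on iron-free or gallium-exchanged material, ideally with a 1.7 mm probe. Ask for a proton spectrum and selective ROESY. The vinyl proton should correlate strongly with the methyl group in ferrirhodin and with the methylene in ferrirubin. Material would be tight, so start another culture now.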